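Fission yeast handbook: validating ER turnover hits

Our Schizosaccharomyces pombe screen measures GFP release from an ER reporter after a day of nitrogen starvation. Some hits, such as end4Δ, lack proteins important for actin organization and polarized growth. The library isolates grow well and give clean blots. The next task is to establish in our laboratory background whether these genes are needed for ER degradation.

Expect remakes to be sick whenever library isolates are healthier than the gene's biology predicts. This guidance comes from budding yeast, where fresh end3Δ cells die in overnight rapamycin, so verify it here.

1. Spot parent, library and fresh strains at permissive and high temperatures. Sensitivity confined to fresh knockouts suggests that passaging selected suppressors.

2. Count dead cells early and late in starvation before scaling up. Death confounds cleavage at any culture volume. If fresh knockouts survive, retain the usual endpoint.

3. Otherwise, deplete the protein with an auxin-inducible degron just before starvation, which avoids chronic sickness. Establish the dose and confirm protein loss. Include vehicle and auxin-treated untagged controls to reveal side effects.

4. Score an early event, such as ER-phagy receptor recruitment to autophagic puncta, because depleted cells may still die later. Establish its timing in wild type.

5. Measure degradation in milder pathway mutants, since recruitment does not prove turnover. Calculate free GFP / (free + fused GFP), relative to wild type.

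6. Check tagged Atg8 cleavage to exclude general autophagy failure.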